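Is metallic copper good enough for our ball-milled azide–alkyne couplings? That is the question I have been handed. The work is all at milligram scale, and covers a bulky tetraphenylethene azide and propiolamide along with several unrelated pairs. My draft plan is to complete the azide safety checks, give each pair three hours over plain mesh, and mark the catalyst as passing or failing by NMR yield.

Thinking it over, I could believe a pass from that screen, but I could not believe a fail. The tetraphenylethene pair gives only about a tenth of its possible product under those conditions, although mesh is capable of a high yield with it. Adding sodium ascorbate gives roughly three times as much in the same period. A reductant seems an odd partner for copper metal, but it might generate Cu(I) from the oxide film and keep it from reoxidising. Time matters too: with ascorbate present, eight hours gives more than twice what three does.

For that pair, then, I can go straight to 1.0 equivalent, meaning 5.0 mg per 0.025 mmol of alkyne, and mill for 6–8 hours before forming an opinion.

I have less reason to expect the same of the unrelated pairs, so each gets its own comparison. That means runs with and without ascorbate, read against an internal standard at three and eight hours. I will keep whichever changes plainly help, and seek another copper source only for pairs that remain low in both long runs.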